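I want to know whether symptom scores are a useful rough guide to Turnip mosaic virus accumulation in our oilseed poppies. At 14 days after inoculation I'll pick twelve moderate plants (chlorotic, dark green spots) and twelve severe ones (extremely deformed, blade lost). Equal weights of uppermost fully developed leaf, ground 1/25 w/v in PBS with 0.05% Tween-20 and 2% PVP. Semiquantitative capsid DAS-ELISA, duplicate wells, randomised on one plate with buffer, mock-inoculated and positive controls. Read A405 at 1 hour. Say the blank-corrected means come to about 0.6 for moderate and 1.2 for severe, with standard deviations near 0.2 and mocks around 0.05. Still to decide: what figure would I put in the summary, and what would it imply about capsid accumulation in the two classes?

Let's put the numbers up first. We have 1.2 against 0.6, a difference of 0.6 absorbance units, or about three within-class standard deviations. With twelve plants per class, the 95% interval on that difference is roughly 0.43 to 0.77, and both classes sit far above the mocks.

Now we ask whether the leaves could differ in a way that mimics more virus. A leaf that has lost its blade contributes more midrib, while dark green patches often contain less virus than the surrounding chlorotic tissue. To explain the result away, extraction or sap interference would have to produce a twofold signal difference by itself. With equal weights, the same leaf position and a 25-fold dilution in Tween and PVP, that seems unlikely. Provided we grind representative tissue, virus-poor green patches are part of the real difference per gram.

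Then we ask how absorbance relates to capsid. Readings of 0.6 and 1.2 are comfortable for a plate reader, but antibody binding can flatten before the optics do. That would preserve the ranking and make the true capsid difference larger than the signal ratio. A reversal from antigen excess is unlikely because DAS-ELISA washes the sap away before the conjugate goes in. We would need a dilution series to claim an exact fold change in capsid, but we don't need one for a rough guide.

For the summary, we can write that severe plants gave about twice the capsid ELISA signal of moderate plants (A405 1.2 ± 0.2 versus 0.6 ± 0.2, mean ± SD, twelve per class, mocks about 0.05). That implies clearly more capsid per gram of upper leaf in the severe class at 14 days. Symptom score is therefore a useful rough guide to accumulation for these two classes, with occasional overlap between individual plants.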